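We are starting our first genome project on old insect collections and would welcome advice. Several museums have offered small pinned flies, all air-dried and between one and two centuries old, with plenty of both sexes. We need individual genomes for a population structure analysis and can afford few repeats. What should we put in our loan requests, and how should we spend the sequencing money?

Request mainly the smaller sex, which in Drosophila means males. It feels safer to borrow the biggest flies, but those appear the likeliest to disappoint, perhaps because slow drying lets decay run on. How well the DNA lasted seems to be the real limit, and a male that weighed 1 mg alive can provide plenty.

For any females you accept, assume that a third to a half will need extra sequencing. Assume a tenth for males, add the two numbers, and size your reserve from the total.

Extract from intact bodies with a still, two-hour soak at 56°C in lysis buffer and proteinase K. Start with a low-depth run of paired 50 bp reads, and let insert size, mapping rate and duplication set the final shares. Afterward, top up genomes below 10× or 80% breadth if unread molecules remain. Treat persistently weak ones as a single allele, using the majority base.

Other groups have not consistently found this size effect. Include a few females from each collection and compare their autosomal quality with the males' before requesting more.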